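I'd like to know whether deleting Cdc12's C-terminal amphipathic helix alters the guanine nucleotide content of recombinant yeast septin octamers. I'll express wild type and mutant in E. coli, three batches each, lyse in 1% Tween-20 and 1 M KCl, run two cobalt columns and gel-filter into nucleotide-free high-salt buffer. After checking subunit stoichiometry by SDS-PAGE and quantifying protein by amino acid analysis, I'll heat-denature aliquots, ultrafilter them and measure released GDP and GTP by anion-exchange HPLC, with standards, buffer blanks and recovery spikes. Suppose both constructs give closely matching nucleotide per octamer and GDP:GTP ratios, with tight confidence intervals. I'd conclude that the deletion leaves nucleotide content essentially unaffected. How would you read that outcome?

A match between constructs could mislead if the preparation erased a real difference. Tween-20 is one candidate, since micelles can bind an amphipathic helix that only the wild type carries. However, that helix lies at the end of a long C-terminal extension, away from the nucleotide pockets, and two cobalt columns followed by gel filtration should remove most of the detergent. High salt suppresses filament formation while generally preserving octamers, which suits a question about the octamer itself.

Nucleotide-free buffer could allow bound nucleotide to escape. Septins largely bury it at interfaces between their GTP-binding domains, where exchange is slow, so wholesale loss is unlikely. Amino acid analysis also gives absolute occupancy, so two stripped preparations would reveal themselves by falling far below roughly eight nucleotides per octamer. Purification could select a well-folded minority of the mutant, but the deletion leaves the core assembly interfaces intact, and the claim concerns assembled complexes with checked stoichiometry.

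Heating could hydrolyze some GTP, perhaps assisted by traces of leached cobalt, and push both ratios toward GDP. Gel filtration removes free metal, and GTP spikes carried through heating would expose appreciable conversion. The spikes likewise cover adsorption to the filter or precipitated protein, as well as peak distortion from KCl on the anion exchanger. Buffer blanks would reveal absorbing contaminants from the buffer or membrane.

None of these risks seems likely to manufacture agreement, so the work should go ahead as planned. The outcome would support, with good confidence, the reading that the deletion leaves the retained nucleotide content of purified recombinant octamers essentially unaffected.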